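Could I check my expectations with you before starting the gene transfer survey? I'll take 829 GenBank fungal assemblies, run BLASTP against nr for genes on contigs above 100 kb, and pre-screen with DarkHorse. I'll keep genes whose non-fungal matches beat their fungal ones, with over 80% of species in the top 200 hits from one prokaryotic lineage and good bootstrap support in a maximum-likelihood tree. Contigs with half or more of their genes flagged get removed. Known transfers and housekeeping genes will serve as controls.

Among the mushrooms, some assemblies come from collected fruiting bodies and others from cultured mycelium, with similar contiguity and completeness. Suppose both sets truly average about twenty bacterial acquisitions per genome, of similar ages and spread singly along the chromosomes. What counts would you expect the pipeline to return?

My first thought is that collected fruiting bodies carry more bacteria than cultured mycelium, which might inflate their counts. But that DNA would mostly assemble into its own contigs. Short ones fail your 100 kb cutoff, and long ones would be dominated by flagged genes and removed. To slip through, it would have to be misjoined into long, mostly fungal contigs, which should be rare beside twenty real acquisitions. Single genuine transfers among fungal neighbours survive that filter, and similar ages and assembly quality mean similar detection rates. I'd expect about equal counts in both sets, near twenty per genome or somewhat lower, since your strict criteria will miss some.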